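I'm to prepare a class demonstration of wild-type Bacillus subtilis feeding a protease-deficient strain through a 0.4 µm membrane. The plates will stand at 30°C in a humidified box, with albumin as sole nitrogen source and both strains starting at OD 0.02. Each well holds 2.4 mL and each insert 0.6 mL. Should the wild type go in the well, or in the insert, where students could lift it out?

Drying out is the obvious hazard of a long incubation, but the humidified box covers that. What makes me pause is that choosing a compartment also chooses how many cells supply food and how many only eat it. Whatever a secreted enzyme releases is open to all, while its makers bear the whole expense. With enough other mouths, they probably keep too little to multiply, and the supply never builds.

So I should count cells over all the connected liquid. With matched densities, wild type in the well gives a non-producer share of 0.6/3.0, or 20%. Wild type in the insert gives 80%. For Bacillus on albumin, the first supports both strains, while the second can leave neither growing measurably. The class would see two clear compartments and decide that no feeding occurs.

The wild type goes in the well, then. Labs working on other organisms get mixed results, with some mixtures matching or beating pure producers, so I'll rehearse with our strains. Keeping that layout, I'll adjust the inocula to 10%, 20%, 50% and 80% non-producers at two albumin concentrations. I'll allow nine days initially, keep reading until each curve levels off, and give the class the condition with the clearest rescue.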